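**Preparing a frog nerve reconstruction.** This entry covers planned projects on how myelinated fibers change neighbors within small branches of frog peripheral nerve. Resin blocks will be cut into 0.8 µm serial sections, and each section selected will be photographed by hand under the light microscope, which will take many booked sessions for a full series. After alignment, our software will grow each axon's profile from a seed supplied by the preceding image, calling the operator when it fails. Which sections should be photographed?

1. **Keep every section.** Photographing fewer looks cheaper, but can increase tracing work. In rigidly aligned rat cutaneous nerve at 2.6 pixels/µm, with mostly small axons, total corrections grow by about a third at 1.6 µm spacing and nearly half at 2.4 µm, relative to 0.8 µm. Failures per image outpace the saving in images. Frog nerve may behave similarly.

2. **Size the axons on one section.** Measure each area without its myelin and calculate d = 2√(area/π). Note the share below roughly 4 µm, or 12.57 µm². In the rat material, these fibers cause most stops and tolerate gaps worst. Their seeds probably fall outside the interior as profiles shift or change shape.

3. **Photograph about 25 µm completely.** This takes a little over thirty sections and lets you choose a spacing before committing to long microscope sessions.

4. **Trace that stretch three ways.** Use every section, every second and every third. Follow the same representative axons each time, including the thin ones, so that the choice of fibers does not distort the comparison.

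5. **Count stops over the whole stretch.** The total for a given length of nerve determines the correction workload, so compare totals across the three runs.

6. **Inspect the paths.** Look for jumps between axons and for pale gaps between sheaths traced as axons. These errors can pass without a stop, and a swap would masquerade as a fiber changing neighbors.

7. **Add up working time, including photography.** A 1.6 µm spacing halves the images, which can repay extra corrections when imaging is the main expense.

8. **Set the spacing.** If the axons are mostly small and a full image series becomes available, use all of it. Otherwise, photograph the remainder at the least laborious spacing that kept the paths intact.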